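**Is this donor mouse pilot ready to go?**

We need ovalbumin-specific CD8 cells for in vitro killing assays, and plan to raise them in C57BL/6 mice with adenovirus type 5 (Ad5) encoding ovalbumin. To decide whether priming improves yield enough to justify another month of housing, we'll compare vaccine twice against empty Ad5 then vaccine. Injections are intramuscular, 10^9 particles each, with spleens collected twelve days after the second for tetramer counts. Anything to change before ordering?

**Best answer**

Ask whether your dummy injection leaves anything behind. Yours is made of the same material that must later carry the antigen, and the immune system keeps a record of foreign material whether or not it contains anything useful. On its return, that material can be cleared before it has done its work.

Your cheap option in practice would be one injection into a naive donor. The pilot replaces that with one injection into an Ad5-immune donor, which will probably yield fewer specific cells. Priming would then seem to multiply your harvest, and you might pay for a month of housing per batch to gain very little.

So it needs one more arm. Empty Ad5 is no inert placebo: in mice it usually reduces or abolishes responses to antigens subsequently encoded by Ad5, and a single exposure can be enough to impair CD8 priming. Experience is mixed between labs, so find out how it behaves in yours.

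Give the new arm buffer first, then 10^9 vaccine particles, with the same route, injection days and harvest. Measure anti-Ad5 antibodies to confirm that the empty vector took, and estimate empty-first minus buffer-first cell counts with a two-sided confidence interval. Don't substitute ovalbumin antibody titers for those counts, since the two responses can diverge. Base the housing decision on vaccine twice versus buffer then vaccine.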